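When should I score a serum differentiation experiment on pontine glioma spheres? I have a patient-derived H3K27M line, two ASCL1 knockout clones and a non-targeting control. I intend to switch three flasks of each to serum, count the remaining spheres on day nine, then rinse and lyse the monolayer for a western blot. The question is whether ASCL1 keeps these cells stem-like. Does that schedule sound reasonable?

Leave the flasks in serum for four to five weeks before you score them. Controls and knockouts both flatten at first, so day nine can make a large difference look trivial. In the pontine line DIPG-XIII, two to three weeks of heavier death are followed by new floating spheres in controls and none in ASCL1 knockouts. Your line may follow that course.

Keep the floating cells whenever you feed, look once a week, and run stem-medium flasks alongside to catch ordinary growth defects. For the count, take the mean of ten random low-power fields and scale it by the ratio of flask area to field area.

Change the western harvest as well. Rinsing throws away the spheres, and attached controls can shut off ASCL1 until they look like knockouts. Collect the two fractions and give each its own lane.

Schedule the main count for around day 32, and switch assays if your controls reach about ten weeks without any spheres.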